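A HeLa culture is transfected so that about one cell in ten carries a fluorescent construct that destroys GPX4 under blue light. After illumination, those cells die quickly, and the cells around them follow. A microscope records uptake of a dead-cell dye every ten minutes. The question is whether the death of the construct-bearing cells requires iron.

Each recorded death has one of two main origins, so total deaths = triggered deaths + neighbor deaths.

Triggered cells probably die using iron already inside them, while spread appears also to need iron at the cell surface. Deferoxamine crosses membranes poorly, so it can remove the second term and leave the first untouched, even after hours of pretreatment. The total then falls without answering your question.

It follows that you need a chelator that enters cells, and a separate count for each term. Add 100 µM 2,2′-bipyridyl, perhaps 30–60 minutes before light, and leave it in, with 0.1% DMSO as the control. Mark expressing cells beforehand, because their tag is degraded too. Plot percent death against time for each population and compare areas under the curves. A smaller area for triggered cells supports iron dependence, provided GPX4 still disappears.

Bipyridyl binds other metals and can be toxic, so corroborate with 3–5 µM ferrostatin-1 added before light, and include unlit bipyridyl wells. The iron's location is inferred and results vary between labs, so check this reasoning with parallel 100 µM deferoxamine wells.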